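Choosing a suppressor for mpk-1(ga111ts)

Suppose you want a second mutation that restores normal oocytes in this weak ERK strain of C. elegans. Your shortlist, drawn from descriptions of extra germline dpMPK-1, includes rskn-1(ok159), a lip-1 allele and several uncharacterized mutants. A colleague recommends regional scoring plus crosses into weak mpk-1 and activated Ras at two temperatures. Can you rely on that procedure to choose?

Make the crosses, and choose by oocyte size. Selecting on staining alone would favor rskn-1, which adds loop signal but enlarges weak mpk-1 oocytes at 20 °C and suppresses activated Ras at 25 °C. The procedure may or may not gauge signaling itself more accurately than a stain, but it is practical and directly scores the rescue you want.

1. Stain candidates alongside wild type, scoring early pachytene, midpachytene, loop and proximal oocytes separately. An increase in one zone without the expected phenotype is a warning.
2. Cross each into mpk-1(ga111ts) and let-60(ga89ts). The first tests rescue, and the second checks the direction of the effect.
3. Measure doubles and singles at 20 °C and following a 24-hour shift of mid-L4 animals to 25 °C, because an interaction can be confined to one temperature.
4. Give lip-1 no head start. It acts as an inhibitor in some settings, but laboratories reach opposing conclusions about its germline effect.
5. Strike rskn-1 from the shortlist, and keep whichever candidate brings mpk-1 oocytes closest to normal, however it stains.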